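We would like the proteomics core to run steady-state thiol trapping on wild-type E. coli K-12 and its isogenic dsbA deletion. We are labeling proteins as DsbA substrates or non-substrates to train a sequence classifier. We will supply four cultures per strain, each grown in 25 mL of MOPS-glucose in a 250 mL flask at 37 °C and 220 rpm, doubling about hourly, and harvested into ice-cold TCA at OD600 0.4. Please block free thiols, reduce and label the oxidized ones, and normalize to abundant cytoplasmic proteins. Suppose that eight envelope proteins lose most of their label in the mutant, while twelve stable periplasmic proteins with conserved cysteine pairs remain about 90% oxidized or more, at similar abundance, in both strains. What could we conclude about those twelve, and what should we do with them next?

My first inclination is to call the twelve non-substrates, but this measurement shows whether a disulfide eventually forms, and my classifier needs to know whether DsbA normally forms it.

Could the oxidation be an artifact? Cold TCA quenches thiol exchange, and the eight responders argue against wholesale oxidation during handling or generally failed blocking. Could reduced molecules be degraded, leaving only oxidized survivors? Similar abundance makes that unlikely. The medium also supplies no cystine as a substitute oxidant.

However, a protein exported without DsbA still sits in the periplasm of a well-aerated cell, where oxygen with trace metals, or another catalyst such as DsbC, might oxidize it. These proteins are stable, so that reaction only has to outrun growth. The oxidized fraction is then k/(k + μ), where k is the oxidation rate constant and μ the growth rate. Reaching 90% requires k = 9μ, or a half-time of 60/9, about seven minutes. A protein that DsbA normally oxidizes in seconds could therefore be slowed enormously and look almost unchanged.

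So I can conclude only that the twelve do not need DsbA to end up mostly oxidized under these conditions. Labeling them negative risks teaching the classifier to recognize tolerance of slow oxidation.

I would leave them unlabeled and measure oxidation of newly made protein in both strains, using a brief radioactive methionine pulse, chase samples from about fifteen seconds to twenty minutes, TCA quenching, AMS alkylation and immunoprecipitation. I would include one of the eight as a positive control. A marked delay in the mutant would support a substrate label, while equally fast oxidation would justify calling a protein DsbA-independent.

I am confident that the steady-state data cannot supply these negatives. I expect at least several of the twelve to show a delay, though that is much less certain.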